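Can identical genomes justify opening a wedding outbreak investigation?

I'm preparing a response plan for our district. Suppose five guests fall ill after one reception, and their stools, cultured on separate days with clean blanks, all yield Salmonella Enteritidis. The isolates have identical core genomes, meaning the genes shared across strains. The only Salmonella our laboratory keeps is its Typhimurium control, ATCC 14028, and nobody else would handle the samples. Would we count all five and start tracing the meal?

**Best answer:** Yes. Identical genomes need special care when they also match ATCC 14028. In that Typhimurium lineage, patients with no known laboratory connection often yield isolates indistinguishable from stocks, and some other matches come from contamination. You would then check handling and exposures and arrange independent culture, without linking people on similarity alone.

Your guests would have Enteritidis. That is a different serovar, genetically far from the only Salmonella you keep, so their isolates could not have come from your control. They also would not belong to the lineage in which those puzzling matches occur. You have a shared meal and compatible illness to support the genomic connection.

Read the results in the normal way. Count the five as culture-confirmed cases in a cluster, notify the outbreak team and obtain the guest list and menu. Interview both ill and well guests about what they ate, and ask the food inspectors to secure leftovers and supplier records. Start tracing the meal straight away.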